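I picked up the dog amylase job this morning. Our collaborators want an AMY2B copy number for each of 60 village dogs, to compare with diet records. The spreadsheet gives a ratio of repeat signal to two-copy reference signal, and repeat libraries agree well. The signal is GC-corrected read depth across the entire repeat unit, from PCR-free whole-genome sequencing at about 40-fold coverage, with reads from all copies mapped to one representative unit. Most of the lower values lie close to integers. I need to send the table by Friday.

My first thought is whether a tidy ratio could be concealing a copy. That happens when the count depends on one primer pair: a variant at a binding site silences one copy, and every replicate lands one integer too low. If these were such data, I would label them as detected copies and ask for independent markers.

But these libraries were made without PCR, and the signal comes from reads spread over the whole unit. There is no locus-specific primer for a copy to mismatch. A copy carrying a substitution still yields reads along its length, so that route to losing a whole copy does not exist here.

I will do the standard depth analysis. I'll look over the coverage plots, confirm that the reference regions behave as diploid, and calculate copy number as 2 × repeat depth / reference depth. I'll keep the unrounded estimates with their uncertainty, since neighbouring integers are harder to separate at high counts. Then I can send the table and begin the diet comparison, with no primer-dropout caveat and no confirmatory PCRs.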